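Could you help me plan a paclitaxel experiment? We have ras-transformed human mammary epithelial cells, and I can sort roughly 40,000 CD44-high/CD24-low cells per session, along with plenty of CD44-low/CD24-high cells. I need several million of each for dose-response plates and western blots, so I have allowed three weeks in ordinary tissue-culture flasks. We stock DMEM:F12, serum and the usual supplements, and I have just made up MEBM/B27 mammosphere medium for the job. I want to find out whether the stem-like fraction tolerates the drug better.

The customary choice is mammosphere medium, to protect stemness, but in your flasks it is likely to spoil both arms. Attached stem-like cells growing in it give rise to epithelial CD44-low/CD24-high cells inside a fortnight, and sorted non-stem cells do not survive. Its reputation comes from suspension culture, where enrichment mostly reflects the death of non-stem cells. Use serum-containing complete medium, which can hold both attached fractions in their original states for roughly a month.

On sort day, reanalyse both fractions and accept them only above 99.5% purity. Even that purity will not compensate for the wrong medium.

Put both into 1:1 DMEM:F12 plus 10% foetal calf serum, EGF at 10 ng/mL, insulin at 10 µg/mL and hydrocortisone at 0.5 µg/mL, with penicillin/streptomycin. Include 1 µg/mL puromycin only if your cells carry resistance.

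Count cells at the early passages and let each fraction's growth determine how densely you seed and how often you split. Nobody has established the best schedule.

Run CD44/CD24 flow weekly and on the day you add paclitaxel, with the parental line as your gating reference. Your stem-like cells should look mesenchymal and stain positive for vimentin and negative for cytokeratin 14. Cobblestone patches or climbing CD24 mean drift, so check what they have been fed before booking another sort.

Start a functional check two weeks before dosing. Put 5,000 spare cells per well into ultralow-attachment 96-well plates, using the mammosphere medium you made. Dissociate and replate on day seven. Expect fresh spheres from the stem-like fraction and only tiny clumps from the other.

This advice rests on limited work in one model, other groups' findings are mixed, and serum may not be the ingredient responsible. Before committing your line, give both fractions 14 days in each candidate medium and compare survival, markers and shape.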